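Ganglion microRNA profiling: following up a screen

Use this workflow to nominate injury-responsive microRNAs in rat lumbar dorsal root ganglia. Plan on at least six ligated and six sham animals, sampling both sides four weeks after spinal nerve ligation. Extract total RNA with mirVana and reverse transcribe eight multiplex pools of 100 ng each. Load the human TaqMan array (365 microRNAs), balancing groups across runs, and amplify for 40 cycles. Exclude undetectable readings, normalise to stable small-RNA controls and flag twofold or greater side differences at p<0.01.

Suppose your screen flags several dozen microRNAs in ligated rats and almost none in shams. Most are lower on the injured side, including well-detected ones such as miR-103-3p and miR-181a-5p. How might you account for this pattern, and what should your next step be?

Each TaqMan assay uses a stem-loop primer to reverse transcribe one mature microRNA, followed by amplification with a specific primer and probe. The assay responds to the sequence, whatever species supplied it. After normalisation, a delay of about one cycle on the injured side corresponds to a twofold decrease.

You might wonder whether a human panel can be trusted with rat RNA. Many mature microRNAs, including miR-103-3p and miR-181a-5p, have the same sequence in both species. Where a mismatch exists, it usually weakens or abolishes detection, and undetectable readings are excluded. Any remaining loss of sensitivity applies to both sides of every animal and largely cancels in the ratio. It would not create dozens of decreases on the injured side of ligated rats while sparing shams. The main cost of the human panel is that some rat microRNAs will be missed.

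The pattern is therefore best explained as a real response to nerve injury. The shams show that surgical exposure and ordinary left–right variation contribute little, and balancing the runs guards against a batch effect. At p<0.01, chance would give at most roughly four hits among 365 assays, even before the twofold filter, which is far fewer than you found. The decreases describe the whole ganglion, so they may reflect both lower expression in injured neurons and a greater share of RNA from glia and immune cells.

Your next step is to confirm the strongest, well-detected candidates, including miR-103-3p and miR-181a-5p, with individual RT-qPCR assays, ideally in a fresh set of ligated and sham rats. Select assays for the rat sequences as you order them, and use controls that stayed stable in the screen. Then localise the confirmed microRNAs by in situ hybridisation, and take the best forward to test whether restoring their levels changes target expression or pain behaviour.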